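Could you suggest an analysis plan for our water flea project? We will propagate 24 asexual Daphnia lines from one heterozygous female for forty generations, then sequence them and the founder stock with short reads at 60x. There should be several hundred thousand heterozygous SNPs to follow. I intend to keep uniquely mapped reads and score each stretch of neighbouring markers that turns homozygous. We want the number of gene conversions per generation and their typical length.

Begin by requiring ten SNPs per tract, and test that threshold against independent genotypes. In hybrid yeast, tracts with fewer markers, particularly two or three, sometimes include calls that conflict with spores of the same line, despite deep, carefully mapped reads. Those with ten or more stand up. Daphnia and your caller may need a different number, but scoring every stretch risks letting doubtful calls into both estimates.

Calculate the rate and median length twice, with minima of two and ten SNPs. If your conclusions differ, Sanger sequence about ten short tracts and a few long ones in the relevant lines and the founder. A real event shows two alleles in the founder and one in the descendant. Read every marker, since one bad call need not invalidate its neighbours. Add confirmed short tracts to the count, and check a larger set before relaxing the threshold generally.

Publish the rate with its ten-SNP minimum, explaining that real conversions covering fewer markers are excluded, and put the unchecked short stretches in a candidate table.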